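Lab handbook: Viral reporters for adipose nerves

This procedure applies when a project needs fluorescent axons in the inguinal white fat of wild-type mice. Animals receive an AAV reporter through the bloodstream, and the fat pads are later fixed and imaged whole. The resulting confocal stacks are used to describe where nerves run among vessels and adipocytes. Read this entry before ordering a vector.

An axon can contain synapsin 1 and still fail to express a reporter from the hSyn1 promoter fragment. In inguinal fat, systemic AAV9-hSyn1 can miss both tyrosine hydroxylase (TH)-positive and CGRP-positive fibres, and anti-GFP staining does not recover them.

1. Order AAV9 with the EF1α promoter. This is the decisive choice, because EF1α reaches both classes with less non-neuronal signal than CAG, which mostly lights up adipocytes.
2. Inject 1e12 vector genomes retro-orbitally and allow four weeks for expression. Give control mice saline so that you can recognise autofluorescence.
3. Co-stain whole mounts for the reporter, TH and CGRP, since the promoter no longer tells you what is a nerve. Measure segments away from labelled cells.
4. Score the reporter-positive fraction of each class in bundles, around vessels and in parenchyma. Rank vectors by coverage before background, because a clean image can hide missing nerves.

The evidence is qualitative and laboratories report mixed results, so complete step 4 on a few mice first. If either class is absent, revisit the promoter or capsid.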